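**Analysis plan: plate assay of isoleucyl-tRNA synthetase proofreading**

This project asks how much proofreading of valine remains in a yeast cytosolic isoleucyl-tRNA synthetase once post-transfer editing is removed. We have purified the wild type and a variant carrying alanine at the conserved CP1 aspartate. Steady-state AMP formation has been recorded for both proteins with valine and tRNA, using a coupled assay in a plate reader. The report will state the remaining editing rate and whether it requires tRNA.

The fall in AMP formation between wild type and variant will not be equated with lost editing. This substitution can also slow aminoacylation severalfold, even though it lies far from the synthetic site. Each aminoacylation releases one AMP, so slower synthesis also lowers the signal.

We will therefore measure AMP and Val-tRNA formation in parallel steady-state reactions with the variant, matching buffer, temperature and substrates. Val-tRNA will be followed as acid-precipitable radiolabelled valine, and both initial rates will be expressed per active enzyme.

A ratio k(AMP)/k(Val-tRNA) near one will be reported as no detectable pre-transfer editing. If it is clearly higher, the editing rate will be k(AMP) − k(Val-tRNA). A reaction lacking tRNA will show whether this activity depends on tRNA.

No wild-type charging rate will enter that subtraction, since too large a value could conceal real editing. Charging time courses will be long enough to accommodate fivefold slowing. Few orthologues have been characterised, so that allowance will guide sampling only. Slower turnover will not be attributed to transfer without single-turnover measurements, because product release may be limiting.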